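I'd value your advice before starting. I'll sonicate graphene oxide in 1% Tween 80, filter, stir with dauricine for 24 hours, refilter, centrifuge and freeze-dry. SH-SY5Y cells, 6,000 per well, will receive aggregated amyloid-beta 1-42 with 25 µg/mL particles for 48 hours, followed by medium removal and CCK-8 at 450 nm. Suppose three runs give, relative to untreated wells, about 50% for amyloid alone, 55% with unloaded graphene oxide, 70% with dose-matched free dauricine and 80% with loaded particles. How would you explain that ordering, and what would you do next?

Your CCK-8 signal comes from formazan generated by cellular reducing activity, so it reflects both cell number and metabolism. Graphene oxide also absorbs at 450 nm, but you add only about 2.5 µg per 100 µL well and remove the medium. The residue would contribute roughly a few hundredths of an absorbance unit at most. That might explain the carrier's five points, but hardly the loaded particles' thirty. If the drug gave no protection, loaded particles should sit near 55% and free dauricine near 50%.

Could the carrier or residual Tween instead be harming cells and hiding protection? The dose is modest, filtration and centrifugation should remove most free surfactant, and unloaded particles leave cells no worse off than amyloid alone. Substantial toxicity would need an equally substantial benefit to cancel it, which is unlikely and would not undo the net rescue you see.

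I would read the ordering as real protection by dauricine, little effect from graphene oxide alone, and a modest further gain from loading. Better delivery or some amyloid adsorption could explain that gain. Simply adding the separate effects predicts about 75%, close to your 80%, so these numbers don't establish synergy. Next, compare free and loaded dauricine across matched doses, including freshly mixed drug and empty carrier to see whether preloading matters. Include each treatment without amyloid and particle-treated wells without CCK-8, and confirm survival with live-cell counts. I would expect the protection to hold.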